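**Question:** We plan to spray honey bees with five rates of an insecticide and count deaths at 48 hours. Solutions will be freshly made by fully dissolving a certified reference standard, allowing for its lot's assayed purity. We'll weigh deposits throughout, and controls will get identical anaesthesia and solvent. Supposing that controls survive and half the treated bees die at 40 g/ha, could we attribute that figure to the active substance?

**Best answer:** Most people would ask whether anaesthesia or solvent killed the bees, but surviving controls would dispose of that.

A subtler issue is that every dose comes from a single bottle. When a stated strength substitutes for a measured one, any gap between them carries through the whole dilution series. That happens with commercial pesticides, where an understrength pack makes the substance look safer and an overstrength one makes it look worse. Those products and their spray solutions need assaying.

For that error to arise, though, an unverified content must enter the calculation. Yours was measured for that very lot, and you are already allowing for it. Prepare the solutions as planned, multiply concentration (g/L) by measured deposit (L/ha), and report 40 g/ha, with its confidence interval, as the substance's 48-hour median lethal rate in that solvent.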